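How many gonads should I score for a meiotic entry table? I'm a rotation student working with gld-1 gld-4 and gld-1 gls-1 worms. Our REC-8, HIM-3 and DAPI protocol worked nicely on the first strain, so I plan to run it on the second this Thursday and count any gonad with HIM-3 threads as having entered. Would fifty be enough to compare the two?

Change the stain before worrying about numbers. In gld-1 gls-1, HIM-3 is undetectable despite meiotic entry, so you could score zero when essentially every gonad has entered. Knocking out RNA regulators can take away a readout without stopping the process. Your success with gld-1 gld-4 doesn't carry over, even though GLD-4 and GLS-1 work together.

Pick mid-L4s on Wednesday, dissect about 24 hours later, and stain both strains with anti-phospho-SUN-1, anti-REC-8 and DAPI. Make sure the antibody is phospho-specific, as total SUN-1 is there before meiosis too.

A positive gonad has a clear decline in nucleoplasmic REC-8, followed by crescent nuclei with phospho-SUN-1 on their envelopes. A few lone stained nuclei could just be dividing. A negative gonad keeps nucleoplasmic REC-8 all the way along and has no crescents or meiotic signal. Run wild type as your positive control and gld-3 nos-3 as your negative.

Fifty is reasonable for spotting a large difference, and your table should name the markers. The HIM-3 failure is only documented for one allele combination, so stain a spare batch to see how yours behaves.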